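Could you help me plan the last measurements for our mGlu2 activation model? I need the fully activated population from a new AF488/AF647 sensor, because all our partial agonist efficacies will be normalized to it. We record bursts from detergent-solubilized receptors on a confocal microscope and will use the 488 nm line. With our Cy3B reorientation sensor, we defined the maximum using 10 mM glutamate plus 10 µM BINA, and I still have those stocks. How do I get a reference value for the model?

Define the new maximum with 1 µM BINA. At 488 nm this compound adds fluorescent background, so your old dose can bury bursts and distort the reference, carrying the error into every efficacy. With saturating glutamate, 1 µM is reported to preserve distinguishable bursts and full reorientation.

1. Dilute the BINA stock tenfold in its own solvent so that you add the same volume as before. Prepare 30 to 100 pM receptor with 10 mM glutamate and 1 µM BINA. A suitable buffer is saline at pH 7.4 with 0.005% LMNG, 0.0005% CHS and 0.005% GDN.

2. Measure receptor-free blanks with and without ligands at your working power. Their count rates must sit well below the burst threshold, roughly one divided by the maximum interphoton time. For 0.16 ms, that is about 6 kHz.

3. Give every ligand condition and channel its own correction: corrected counts = raw counts − background rate × burst duration. Leftover donor background pushes apparent FRET down and stoichiometry up. This arithmetic cannot restore bursts you never detected, which is why the dose comes down first.

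4. Run your Cy3B reorientation sensor in glutamate with 1 and 10 µM BINA. Matching active fractions show that the lower dose still gives your maximum. A domain closure sensor cannot answer this, since glutamate alone already closes most domains. Repeat the check if you change detergent or receptor variant, or pair BINA with a partial agonist.

5. Fit the state populations and normalize to the corrected active fraction. Relate the two sensors through populations, since raw efficiencies depend on the dyes, and state the dose used with each.

Take your blanks seriously, because BINA's background has only been described qualitatively on one setup, and 1 µM is not a proven optimum. If no dose is both dim and saturating, use a redder donor.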